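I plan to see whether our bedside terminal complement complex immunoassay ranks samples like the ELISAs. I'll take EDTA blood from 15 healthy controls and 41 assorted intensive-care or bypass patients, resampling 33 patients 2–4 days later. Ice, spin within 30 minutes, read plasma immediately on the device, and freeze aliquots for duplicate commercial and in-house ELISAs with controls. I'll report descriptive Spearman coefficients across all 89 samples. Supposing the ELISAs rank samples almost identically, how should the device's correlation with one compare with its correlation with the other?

The obvious expectation is that the two coefficients will be nearly equal. Spearman's correlation uses only ranks, so if the ELISAs put the 89 samples in almost the same order, I am comparing the device with almost the same list twice. Different calibrators, units or absolute concentrations won't matter as long as that order is preserved.

What could undo this? The device reads fresh plasma while the ELISAs read frozen aliquots, and complement can activate during handling and thawing. However, EDTA, ice and prompt spinning limit that, and both ELISAs receive material with the same history. Any reshuffling caused by freezing would affect both device correlations together. To separate them, it would have to reorder samples in one ELISA and not the other, and their near-identical rankings leave little room for that. The same reasoning applies if the device's antibodies resemble those of one ELISA more closely.

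The 33 repeat samples aren't independent of the first draws, and the wide spread from healthy controls to very ill patients can make correlations higher than they would be within one group. Both features are shared by the two comparisons, though, and I am reporting descriptive coefficients, so neither gives a reason to expect a gap.

That leaves the few samples the ELISAs order differently. A noticeable gap would require the device to side consistently with one assay on those, and the possible gap shrinks as the ELISAs converge. If they correlate at about 0.98 or 0.99, I would roughly expect a difference of a few hundredths at most, too little to favour either.

The straightforward expectation holds. Agreement between the ELISAs doesn't tell me whether the device will perform well or badly, but its correlation should be about the same with both.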